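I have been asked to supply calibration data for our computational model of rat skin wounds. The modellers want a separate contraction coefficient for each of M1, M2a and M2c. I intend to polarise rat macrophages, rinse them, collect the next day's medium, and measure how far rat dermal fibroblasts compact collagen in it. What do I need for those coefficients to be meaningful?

My coefficients will describe only the hours I collect. For macrophages from one human monocytic line, and perhaps others, the first day's medium gives subset-specific compaction, while medium gathered after washout gives no clear differences. I don't know whether rat cells do this. If they do, my plan would tell the model that three subsets are interchangeable without ever testing their early secretions.

So I need both 0–24 and 24–48 hour media. The first contains the polarising agents, and LPS with IFN-γ can shift compaction directly, which I mustn't credit to macrophages. I'll incubate each set of agents without cells for 24 hours as controls, include plain medium, match serum throughout and read the gels at 72 hours.

If late medium distinguishes the subsets, I can use it. If only early medium does, beyond what the agents produce, I'll measure three early batches and test agent-free cocktails at the mean factor concentrations.

I'll ask the modellers to keep all three coefficients separate until both windows have been compared.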